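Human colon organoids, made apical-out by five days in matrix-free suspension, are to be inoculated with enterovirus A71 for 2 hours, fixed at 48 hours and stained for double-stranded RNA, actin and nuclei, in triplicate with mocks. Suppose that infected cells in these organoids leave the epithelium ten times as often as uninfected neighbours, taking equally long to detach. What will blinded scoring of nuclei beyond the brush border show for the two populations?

The fraction of infected cells with a nucleus beyond the brush border will be about ten times the fraction of uninfected cells. If, for illustration, 2% of uninfected cells are caught in that position, roughly 20% of cells positive for double-stranded RNA will be.

A fixed specimen captures cells that are partway through leaving. The proportion seen at that stage depends on how often cells begin to extrude and how long they remain attached while doing so. Since detachment takes equally long in both populations, the tenfold difference in rate carries through to the snapshot. Cells that have already floated away are missed in both groups. Each count must be divided by the size of its own population, because uninfected cells may be numerous enough to supply many of the extruding nuclei.

One might wonder whether five days in suspension with reversed polarity is itself responsible for the shedding. However, infected cells and their uninfected neighbours sit in the same organoids and have had the same handling, so a general effect of the format applies to both and cannot create the difference between them. The mocks show how much shedding the format produces alone. Whether the ratio is identical in an intact colon is a separate question that does not alter the score here.

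Across the three replicates, extruding nuclei should therefore be enriched roughly tenfold among infected cells, allowing for counting variation.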